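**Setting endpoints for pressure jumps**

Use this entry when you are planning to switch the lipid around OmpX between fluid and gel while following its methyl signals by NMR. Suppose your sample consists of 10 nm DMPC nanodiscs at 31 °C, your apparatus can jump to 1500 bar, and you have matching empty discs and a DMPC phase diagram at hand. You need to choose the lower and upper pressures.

The usual choice is to bracket the diagram's boundary, perhaps jumping from 100 to 650 bar. That gels most of the lipid in empty discs but leaves yours mostly fluid, because OmpX shifts the midpoint upward by some 600 bar.

1. Estimate the loaded midpoint as P ≈ 60 × (T − 25) + 600 bar, for T within 25–35 °C only. The result here, about 960 bar, tells you that the midpoint is within reach.
2. Starting from ambient pressure at 31 °C, take proton spectra of loaded and empty discs every 100 bar. Hold each pressure for 15 minutes first so that the sample equilibrates.
3. Plot acyl-chain intensity and locate the inflection of the sigmoidal drop. This step matters most, since it replaces a rough estimate with your sample's actual midpoint.
4. If the loaded drop runs into your pressure limit, cool toward 25 °C and remeasure. Each degree lowers the midpoint by about 60 bar.
5. Place one endpoint before the loaded sample's drop and the other after it, so that every jump spans its transition.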